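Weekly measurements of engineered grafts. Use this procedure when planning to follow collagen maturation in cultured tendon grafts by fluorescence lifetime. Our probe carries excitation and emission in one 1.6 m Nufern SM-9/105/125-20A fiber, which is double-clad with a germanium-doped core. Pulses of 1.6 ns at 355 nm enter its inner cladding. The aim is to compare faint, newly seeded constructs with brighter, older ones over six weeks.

This fiber's background reaches the detector about 16 ns before graft fluorescence, so the two can be separated in time even where their colors match.

1. Record saline and the faintest graft in every channel at working power. Each finished probe needs its own check of the separation.
2. Confirm that the blank is unsaturated and ends before the graft pulse rises, because a gate cannot remove overlapping light. If they overlap, try more fiber, then blank subtraction if that fails.
3. Start the gate at the dip between pulses and retain the complete graft pulse. This is the essential step, since including early light shortens lifetimes most in faint grafts and makes simple brightening resemble maturation.
4. Compute ΣtI/ΣI over the gate, with t as time and I as signal above baseline. Subtract the instrument response's mean time, with transit included, so that travel is not counted as decay.
5. For every probe that passes step 2, enter these gated lifetimes in the maturation record.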